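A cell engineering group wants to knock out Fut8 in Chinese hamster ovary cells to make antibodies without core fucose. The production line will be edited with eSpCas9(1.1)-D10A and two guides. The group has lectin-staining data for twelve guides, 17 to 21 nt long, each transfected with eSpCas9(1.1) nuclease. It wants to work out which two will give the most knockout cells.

Combining the two highest scores can select the wrong pair, as the origin of the signal shows.

Let T be the transfected fraction, B the background of unstained cells, and E the knockout probability in a transfected cell. With low background and similar growth, the observed knockout fraction is K ≈ B + T × E, so E ≈ (K − B) / T.

With nuclease, E reflects one guide supporting both HNH and RuvC cutting. With D10A, it reflects two guides supporting only HNH cutting. Poor RuvC activity may therefore stop mattering, or a strong partner may compensate. The mechanism is unsettled, but the first E does not determine the second. A poor cutter, including one with a long or short spacer, can belong to an excellent pair.

It follows that E must be measured on pairs, with the intended nickase. Transfect opposite-strand, PAM-out pairs up to about 100 bp apart in three independent replicates, excluding none for nuclease score or spacer length. Measure T around day 3 and K around day 10, taking B from a non-targeting control. Rank by E and retest the leaders, since evidence from a few human-cell targets cannot guarantee rescue in hamster cells.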